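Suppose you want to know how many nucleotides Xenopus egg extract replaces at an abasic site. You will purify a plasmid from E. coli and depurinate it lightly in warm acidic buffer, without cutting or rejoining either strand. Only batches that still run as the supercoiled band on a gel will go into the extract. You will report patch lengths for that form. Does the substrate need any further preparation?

A patch length reflects both the extract and the topology of the DNA that enters it. In egg extract, negative supercoiling lengthens patches. Circles closed by ligation in vitro are relaxed, so they can understate how far repair extends, and they need a gyrase-treated partner.

Now follow this substrate's history. It leaves E. coli negatively supercoiled, the damage leaves its backbone intact, and the gel check excludes batches that have relaxed. It therefore already has what gyrase would supply. Skip gyrase, run the assay as planned, and report the lengths as those of supercoiled plasmid.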